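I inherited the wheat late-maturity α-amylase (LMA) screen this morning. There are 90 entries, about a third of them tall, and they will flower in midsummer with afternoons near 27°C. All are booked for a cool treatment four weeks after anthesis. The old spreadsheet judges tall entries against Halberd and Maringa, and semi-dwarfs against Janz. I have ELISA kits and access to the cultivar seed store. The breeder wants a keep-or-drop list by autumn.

I should judge both height classes against shocked Janz and Hartog, once I have shown that they stayed low. Heat alone suppresses LMA in gibberellin-insensitive semi-dwarfs, but heat followed by cold can amplify LMA, even in 7B-resistant talls like Halberd and Maringa. The spreadsheet could therefore give all my tall entries an easy pass.

So I need Hartog seed, susceptible controls of both heights, and enough pots for treated and untreated replicates of each control. I will log the actual temperature drop too. If either negative climbs much above its untreated level, or the susceptibles fail to separate, I start again. Otherwise, my cutoff is the treated negatives' average log optical density plus three standard deviations, a convention I still have to validate.

Not every lab sees the tall standards rise. I will measure that from their paired sets while leaving them out of the cutoff.

Semi-dwarf negatives could be harsh on talls, so near misses get retested. Summer can also shuffle rankings, so summer-only failures get an unshocked run at 22–23°C days and 15°C nights before I drop them.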